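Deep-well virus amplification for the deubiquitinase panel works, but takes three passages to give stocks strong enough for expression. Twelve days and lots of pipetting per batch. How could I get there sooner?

Make a stronger P0 by transfecting directly in suspension, then amplify only once. That should give expression-ready virus in about eight days with one less round of pipetting.

In 24-well blocks, transfect 2 to 3 mL of log-phase Sf9 at 1 million cells/mL, starting with 1 µg of fresh bacmid per mL and an insect cell transfection reagent. Harvest after five days, since collecting early sacrifices secondary spread. Add that virus at about 1:100 to fresh cells at 1 to 1.5 million/mL, and collect around 72 hours later, when they have swollen and stopped dividing.

If P1 is still weak, run a fluorescent control virus. Few positive cells three days after transfection point to the DNA or reagent, so remake the bacmid without vortexing and titrate their ratio. Good transfection with poor amplification suggests overgrowth, poor aeration or settling. Swollen, infected Sf9 can sink at speeds that suit healthy cells, so look for sediment as soon as the shaker stops. If you see any, or a parallel flask does better, shake faster or reduce the block's fill volume. For 2 mL, 96-well blocks with round wells and U-bottoms, use about 1,200 rpm on a 3 mm orbit. Other formats need their own check.

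For screening alone, try P0 directly at 1:20 to 1:50, which could have you infecting on day five. Compare both shortcuts with your current stocks on six constructs, including your weakest. If only a few deubiquitinases lag, give just those an extra passage. Freeze aliquots of good stocks at −80 °C so repeat batches need only one amplification.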